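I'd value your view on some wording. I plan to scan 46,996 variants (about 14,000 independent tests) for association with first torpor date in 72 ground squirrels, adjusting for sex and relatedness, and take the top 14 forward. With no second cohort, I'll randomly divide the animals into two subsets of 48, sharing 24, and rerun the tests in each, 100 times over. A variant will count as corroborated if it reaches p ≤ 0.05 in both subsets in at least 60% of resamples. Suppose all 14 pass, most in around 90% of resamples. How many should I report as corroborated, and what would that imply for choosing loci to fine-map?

I start with what the resampling responds to: whether an association present in these 72 animals remains when a third are left out. A true effect would do that, but so would a chance correlation spread across the same animals.

Could the cutoffs be so lenient that arbitrary variants pass? I don't think so. A random null variant would pass both overlapping subsets only around 1% of the time, and would rarely reach 60% of resamples. But these 14 were selected for being the most extreme in the very data being resampled, so random variants are the wrong comparison.

If nothing were associated, 14,000 independent tests would still give about 14 results at p ≤ 0.001, corresponding to z scores of about 3.3 and upward. Keeping 48 of 72 animals multiplies the expected score by about 0.82, with a resampling standard deviation of roughly 0.6. A chance hit at 3.3 therefore averages 2.7 in a subset and clears 1.96 in both roughly 80% of the time. One at 3.6 does so about 90% of the time. The supposed result is thus just what I would expect from pure noise after selection.

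I would report none as corroborated. My wording would be: "The 14 top-ranked variants were stable under subsampling of the discovery cohort, as expected from their selection, and have not been independently replicated." Some may be real, but the pass rates mostly restate their original p-values and should not guide fine-mapping. I would judge them against a genome-wide threshold of about 3.6 × 10⁻⁶, or repeat the whole procedure, including selection, on null phenotypes simulated with the same relatedness. Loci clearing that bar would get priority, and the rest would need new animals or independent functional evidence before expensive fine-mapping.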